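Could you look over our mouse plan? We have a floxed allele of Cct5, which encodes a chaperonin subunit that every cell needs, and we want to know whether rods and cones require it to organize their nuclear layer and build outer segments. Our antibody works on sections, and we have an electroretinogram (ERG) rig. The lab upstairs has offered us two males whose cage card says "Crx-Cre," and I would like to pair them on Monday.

Before pairing, find out which construct those males carry. You want the 219-kb bacterial artificial chromosome line, BAC-Crx-Cre. The 12-kb promoter line also recombines in the retinal pigment epithelium (RPE) and brain, which need CCT5 too. It could give you retinal whorls and sick pups for reasons beyond the photoreceptors. ERGs would not warn you, since either driver can severely reduce responses.

1. Cross the confirmed BAC line to a tdTomato reporter. Require labeled photoreceptors and unlabeled RPE, and inspect bipolar cells, which also express Crx.
2. Mate Cre-positive flox/+ mice with flox/flox mice. With unlinked loci, expect one quarter knockouts and one quarter Cre-negative flox/flox controls.
3. Stain sections for CCT5, because inner retinal protein can hide its loss on blots.
4. On postnatal day 9, assess layering by histology and cilia and discs by electron microscopy.
5. Record ERGs around day 15 and repeat histology around day 17.

This advice rests on a single gene pair, so verify the recombination pattern yourself. If whorls, stunting, or misaligned teeth appear, look for deletion outside the neural retina first.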